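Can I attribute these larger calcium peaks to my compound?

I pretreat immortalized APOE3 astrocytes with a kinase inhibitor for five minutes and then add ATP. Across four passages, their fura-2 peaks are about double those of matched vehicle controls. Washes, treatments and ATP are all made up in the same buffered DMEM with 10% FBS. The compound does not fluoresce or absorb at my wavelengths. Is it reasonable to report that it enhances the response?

Yes, it is. A rapid increase of this size can also occur in immortalized APOE3 astrocytes when a treatment solution lacks serum or its lipoproteins, so the solution change itself can mimic a drug effect. Your cells remain in 10% FBS at every step, which rules out withdrawal.

Proceed with the ordinary analysis. Calculate peak minus resting F340/F380 from background-corrected signals, average by passage, and compare inhibitor with vehicle in a paired test. Report the effect with its confidence interval, along with the compound concentration and the medium.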